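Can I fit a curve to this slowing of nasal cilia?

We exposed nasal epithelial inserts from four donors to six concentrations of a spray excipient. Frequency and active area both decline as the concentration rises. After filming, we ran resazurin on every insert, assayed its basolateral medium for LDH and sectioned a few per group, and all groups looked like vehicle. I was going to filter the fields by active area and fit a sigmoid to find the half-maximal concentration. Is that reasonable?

Best answer: These numbers arise when moving cilia make pixels brighten and darken. The software reports the share of fluctuating pixels as active area and their rhythm as beat frequency. At lethal doses, other motion, possibly from debris or detached cells, can keep both numbers up. An area filter then admits largely dead tissue, so survival has to be established separately before either readout is fitted.

You have already established it. Metabolism, LDH release and histology resemble vehicle across your range, and they were measured on the inserts you filmed. Nothing needs excluding for cytotoxicity, and your plan is reasonable.

1. Find the noise floor for active area, for example by filming a fixed culture with the same camera and analysis settings.
2. Take frequency from fields that exceed that floor and show beating on playback. Enter the remainder as not quantifiable, since entering zero would drag down the curve.
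3. Keep the active area measurements from all fields, including the low ones. Loss of movement in surviving epithelium is part of the effect.
4. Calculate one mean per insert for each readout. Express it as 100 × treated/vehicle, using controls from the same donor and run.
5. Fit each readout with y = bottom + (top − bottom)/(1 + (c/IC50)^h), where c is concentration and h is the slope. Fit donors separately or include donor in a mixed model.
6. Inspect the residuals and give confidence intervals. If too few concentrations define the decline, give the highest concentration without an effect and the lowest with one.

You can describe the result as ciliary inhibition without detectable cytotoxicity under these exposure conditions. Show the health measurements beside the curves so that readers can see the basis for that statement.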